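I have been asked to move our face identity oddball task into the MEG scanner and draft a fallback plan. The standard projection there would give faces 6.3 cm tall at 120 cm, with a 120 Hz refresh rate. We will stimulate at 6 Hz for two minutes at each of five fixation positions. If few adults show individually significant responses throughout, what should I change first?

A modest picture on a distant screen occupies little of the visual field, and these pictures will also pass quickly. That combination may conceal the details that distinguish similar objects. Any such loss occurs in the observer, so changing the recording instrument would not restore it.

My faces work out at 3°. If they evoke little identity response, I could wrongly blame MEG sensitivity and spend weeks on source modelling.

In EEG, that size and duration leave only about one adult in seven significant at all five positions, while detection reaches a plateau around 6.7°. MEG has different noise and sensitivity, so I can suspect the same difficulty but cannot borrow the rates.

My first change will be to project faces 14 cm tall, giving 6.7°. To check the explanation, I will interleave 3°, 6.7° and 8.5° runs in the same volunteers, fixating just below the nasion, the tentative compromise from EEG. If size is the limitation, identity amplitude and detection should rise at 6.7°. I will adopt that height unless 8.5° improves them further.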